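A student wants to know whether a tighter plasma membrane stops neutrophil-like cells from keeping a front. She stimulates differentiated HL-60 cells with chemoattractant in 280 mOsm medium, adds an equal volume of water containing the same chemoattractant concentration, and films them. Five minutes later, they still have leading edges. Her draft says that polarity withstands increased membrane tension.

**1. What do the surviving leading edges suggest?**

They suggest that the cells are buffering the shock. Stimulated HL-60 cells can keep both their polarity and their tether force at 140 mOsm, so her treatment may never have raised tension.

**2. How should she find an effective dose?**

She should try several osmolarities C, adding V(280/C − 1) of water to volume V at constant chemoattractant concentration. Using an atomic force microscope, she should pull single membrane tethers from the same cells before and five minutes after dilution. Apparent tension scales with tether force squared, and the right dose is the mildest that reproducibly raises force. At 70 mOsm, which takes three volumes of water, she can expect tension to roughly double and polarity to collapse.

**3. What remains uncertain?**

Evidence for no change at 140 mOsm is thin and allows small or brief increases. The threshold is unknown and laboratories report mixed results, so she must check her own cells. Severe dilution also has other effects, so she should confirm any polarity loss by stretching the substrate.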